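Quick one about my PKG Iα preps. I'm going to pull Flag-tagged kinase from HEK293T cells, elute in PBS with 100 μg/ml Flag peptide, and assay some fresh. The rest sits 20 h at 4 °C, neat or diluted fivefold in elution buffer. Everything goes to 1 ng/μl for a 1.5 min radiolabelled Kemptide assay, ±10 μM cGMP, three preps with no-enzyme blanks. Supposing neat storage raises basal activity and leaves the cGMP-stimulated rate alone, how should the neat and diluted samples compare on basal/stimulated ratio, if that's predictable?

The obvious reading is that the kinase is oxidising in air and losing autoinhibition, as PKG Iα can without a reductant or chelator. Dilution wouldn't protect it, and would give each molecule more of any trace metal or oxidant in the buffer.

Could the Flag peptide be the activator instead? The diluted sample has five times more per kinase, but both tubes contain roughly 100 μM, far above the enzyme concentration. Any binding would depend on free peptide concentration, which is essentially identical. A strongly acidic tag peptide is also an unlikely activator of a kinase that favours basic sequences, so I'd let that go.

Oxidation remains the best bet. Expect both stored samples to have a higher basal/stimulated ratio than fresh enzyme, with the diluted one at least as high as the neat and probably higher. The size of that gap isn't predictable, because it depends on how limiting the trace oxidants are in your buffer.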